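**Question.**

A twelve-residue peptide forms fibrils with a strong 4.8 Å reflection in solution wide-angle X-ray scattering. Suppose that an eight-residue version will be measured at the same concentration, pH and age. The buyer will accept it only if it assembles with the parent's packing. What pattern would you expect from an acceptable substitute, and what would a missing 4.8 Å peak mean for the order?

**Model answer.** A single signature is being sought across molecular variants, which can make an altered form seem absent. Indeed, shortened peptides can form β-sheet fibrils without this reflection, sometimes giving a peak near 6 Å that may arise from sheet stacking. That misleads anyone asking whether β-sheets exist.

This buyer, however, requires the parent's packing. The short peptide may well form another kind of sheet, but such sheets would fail the requirement just as unassembled peptide would. Distinguishing the two cannot change the decision.

Run the scattering comparison as planned, converting positions with d = 2π/q. An acceptable substitute should reproduce the parent's wide-angle pattern, including the peak near q = 1.31 Å⁻¹. If that peak is missing, reject the substitute and report that it does not reproduce the parent's packing.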